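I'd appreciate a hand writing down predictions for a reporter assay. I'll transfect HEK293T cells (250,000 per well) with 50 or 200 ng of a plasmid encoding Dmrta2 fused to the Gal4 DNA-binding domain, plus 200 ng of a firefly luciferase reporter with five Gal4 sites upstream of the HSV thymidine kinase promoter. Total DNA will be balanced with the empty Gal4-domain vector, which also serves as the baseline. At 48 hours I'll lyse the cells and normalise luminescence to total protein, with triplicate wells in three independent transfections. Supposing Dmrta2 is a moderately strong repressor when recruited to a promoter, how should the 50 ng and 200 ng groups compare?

The Gal4 domain tethers Dmrta2 to the five sites beside the thymidine kinase promoter, whose steady basal activity leaves room to see repression. Because you balance with the Gal4-only vector, raising the dose increases the share of those sites held by the fusion, so repression should deepen until occupancy saturates.

An overexpressed fusion could also lower luciferase by soaking up general transcription factors. That is mainly a behaviour of strong activation domains, however, and to upset your prediction it would have to reverse or swamp the effect of a repressor bound directly at the promoter. These are ordinary plasmid amounts, and any such contribution would push in the same direction, leaving the ranking intact.

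Predict that luminescence per unit protein will be highest at baseline, lower at 50 ng and lowest at 200 ng. As rough estimates, expect 40–70% of baseline at 50 ng and 15–35% at 200 ng, with the fourfold dose increase probably giving less than a fourfold further drop. Average each set of triplicates and compare doses across the three transfections.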